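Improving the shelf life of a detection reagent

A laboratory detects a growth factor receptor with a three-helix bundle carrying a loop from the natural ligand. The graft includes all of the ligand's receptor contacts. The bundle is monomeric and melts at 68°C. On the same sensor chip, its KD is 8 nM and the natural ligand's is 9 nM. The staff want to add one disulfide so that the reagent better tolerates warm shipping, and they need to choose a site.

Most people would pick a scaffold pair with good disulfide geometry, away from the binding face, and expect similar affinity. Here that is sensible. Distant crosslinks can tighten binding more than tenfold when a folded bundle seldom holds its motif in the binding position, a possibility when the graft binds more weakly than its contacts should allow. This bundle already matches the natural ligand with the same contacts, leaving little to recover. Make the geometrically best variant, confirm that it is monomeric, run the routine binding check beside the parent, and test warm storage.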